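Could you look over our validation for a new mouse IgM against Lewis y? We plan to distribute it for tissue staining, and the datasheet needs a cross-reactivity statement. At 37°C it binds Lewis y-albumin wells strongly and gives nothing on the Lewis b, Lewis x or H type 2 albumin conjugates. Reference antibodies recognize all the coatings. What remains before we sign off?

Hold the statement until you have tested all four glycans on polyacrylamide alongside albumin. A cross-reaction can appear on just one carrier, and your IgM may need a different presentation from the reference antibodies.

Titrate at 4°C and 37°C, subtracting each unconjugated carrier's signal. Then stain transfected cells that display those glycans but lack Lewis y, with empty-vector controls. List a glycan as showing no detectable binding only when everything agrees. Disclose any reproducible, specific signal with its carrier and temperature. Carrier dependence is sparsely documented, so only testing will tell whether it affects your clone.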